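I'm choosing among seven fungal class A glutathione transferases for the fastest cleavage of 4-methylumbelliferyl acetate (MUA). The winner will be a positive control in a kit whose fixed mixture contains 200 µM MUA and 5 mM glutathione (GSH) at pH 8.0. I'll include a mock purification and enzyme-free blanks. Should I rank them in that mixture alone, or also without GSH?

Best answer: Contaminating host esterase is what people usually raise, but your mock purification will check for that. The more interesting issue is comparing different enzymes at one setting, which handicaps those that prefer another. These isoforms can cleave MUA slowly without GSH, and adding it accelerates some while others vanish from the readout. Someone seeking ligand-binding reporters would lose good candidates that way.

However, the handicap only misleads if the enzyme could be used under other conditions. Yours must work in the kit. Some of your seven may well be suppressed, but they would be equally suppressed on the job, and no GSH-free result could change the winner.

Use the kit mixture alone. Load equal enzyme concentrations, subtract the blank from each initial slope, and choose the fastest.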